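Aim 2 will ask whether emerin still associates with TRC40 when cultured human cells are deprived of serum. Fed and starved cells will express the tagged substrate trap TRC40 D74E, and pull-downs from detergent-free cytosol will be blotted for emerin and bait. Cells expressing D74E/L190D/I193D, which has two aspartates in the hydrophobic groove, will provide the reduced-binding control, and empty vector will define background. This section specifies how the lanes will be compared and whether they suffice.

The natural first analysis is to compare emerin recovery between the trap and its aspartate mutant, and we will do exactly that. Such a comparison can mislead when a partner survives the mutation and is therefore declared independent of the groove. Golgin-84, for instance, tolerates the aspartates but is substantially lost when lysines occupy the same positions, so survivors need testing with both charges. Our only prey is emerin, whose binding is known to fall with the aspartates. Loss with one mutant is sufficient to show groove sensitivity, and a lysine lane would not alter that reading.

For each biological replicate, we will subtract the matching empty-vector signal from the emerin band and divide by the recovered bait. Input lanes will show whether starvation changes the amount of emerin available. We will then compare normalized recovery between fed and starved cells, checking in each condition that the mutant recovers less than the trap. The study will proceed with D74E/L190D/I193D as its single groove control.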